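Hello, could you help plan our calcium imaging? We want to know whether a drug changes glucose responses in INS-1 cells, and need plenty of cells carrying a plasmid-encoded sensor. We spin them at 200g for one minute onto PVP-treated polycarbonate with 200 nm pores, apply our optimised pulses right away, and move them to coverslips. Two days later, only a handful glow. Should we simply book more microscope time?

What stands out is that your cells meet PVP just moments before pulsing. They probably cannot grip it fast enough to seal the pores, despite the spin, so extra imaging would mostly find empty cells. Have your membranes coated with around 12 nm of alumina, using atomic layer deposition at 90 °C, and expect far better uptake. Bare plastic or fibronectin is unlikely to fix this, though fibronectin has had little testing. Keep your timing and pulses, confirm the improvement against PVP by reading labelled plasmid immediately, and then start the drug experiment.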